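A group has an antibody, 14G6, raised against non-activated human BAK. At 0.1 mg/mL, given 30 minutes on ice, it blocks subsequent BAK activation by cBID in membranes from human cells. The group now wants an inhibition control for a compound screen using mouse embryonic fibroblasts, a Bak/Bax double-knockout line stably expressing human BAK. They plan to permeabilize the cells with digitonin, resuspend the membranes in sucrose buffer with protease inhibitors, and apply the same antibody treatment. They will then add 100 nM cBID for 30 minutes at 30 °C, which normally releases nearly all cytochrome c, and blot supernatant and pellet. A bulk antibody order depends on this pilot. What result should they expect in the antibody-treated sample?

The cells are mouse, but the BAK in them is human, so the antibody's target is unchanged. Mouse BAK and BAX, which could otherwise release cytochrome c regardless of the antibody, are both absent. BOK is unlikely to provide much of a bypass at ordinary fibroblast levels.

Digitonin opens the plasma membrane while leaving mitochondria largely intact, and BAK's folded domain faces outward, where an antibody can reach it. Some detergents unfold BAK, but digitonin at permeabilizing concentrations should not. BAK can associate with VDAC2, which might hide a binding site, though that partner was also present in the human membranes where inhibition worked.

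The antibody then goes in at roughly 670 nM, assuming whole IgG. A stable line may carry more BAK than the human cells did, but at ordinary membrane concentrations the antibody should remain in comfortable excess. Sucrose buffer should not disturb binding, protease inhibitors limit degradation, and no wash is planned that would remove the surplus.

On warming, cBID can bind either BAK or the prosurvival proteins. In the second case it might displace BAK that was already activated, which 14G6 would probably miss. This is the most plausible escape, because releasing cytochrome c takes only a fraction of the available BAK. However, healthy fibroblasts should hold mostly non-activated BAK, and nothing described suggests a large primed pool. The cBID dose is strong, but the antibody gets there first and already blocks this activator. Without BAK pores, cytochrome c stays between the mitochondrial membranes and sediments with them.

They should expect cytochrome c to remain mostly in the pellet, with little in the supernatant, much like a sample given no cBID. I would run the pilot as planned, including that untreated baseline and a cBID sample with matched irrelevant antibody, which should show nearly complete release. I am fairly confident of strong protection, although a faint supernatant band would not surprise me.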